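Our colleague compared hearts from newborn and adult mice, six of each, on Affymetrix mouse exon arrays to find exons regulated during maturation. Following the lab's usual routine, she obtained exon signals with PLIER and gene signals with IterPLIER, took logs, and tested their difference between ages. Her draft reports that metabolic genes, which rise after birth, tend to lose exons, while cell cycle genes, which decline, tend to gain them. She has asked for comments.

Each value in these tables is an estimate assembled from several probes, and the choice of probes affects how far it moves. IterPLIER selects probes that track the gene, probably favoring bright ones, and its changes tend to outrun PLIER's exon changes. If a gene estimate rose by 2 log2 units and a constitutive exon by only 1.5, the splicing index, ΔE − ΔG, would be −0.5 without any skipping. A declining gene would give the opposite sign. That is exactly the pattern in the draft.

She should reprocess the CEL files with RMA for both exons and genes, filter out undetected and cross-hybridizing exons, and retest the per-sample differences on RMA's own log2 scale. Filtering her existing tables harder will not help.

She should then confirm that the index is nearly uncorrelated with ΔG, and count skipped and included exons separately in rising and declining genes. Splits between 30:70 and 70:30 are unremarkable, but about 90:10, reversing with gene direction, points to an artifact. Surviving events still need RT-PCR.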